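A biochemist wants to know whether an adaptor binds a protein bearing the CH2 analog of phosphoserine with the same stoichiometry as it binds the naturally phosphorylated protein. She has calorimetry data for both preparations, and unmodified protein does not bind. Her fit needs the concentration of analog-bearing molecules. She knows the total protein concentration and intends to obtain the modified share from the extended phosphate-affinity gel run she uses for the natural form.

Shorten the Phos-tag run until the analog band is compact, even though serine and phosphoserine then overlap. The reason follows from how bands become concentrations.

Against pKa-based expectations, analog-bearing molecules can trail far behind both other forms. Call their signal U and the remaining signal L. With linear detection, their concentration is C = total concentration × U / (U + L).

Prolonged running diffuses the high band, so only a share r is counted above background. The apparent fraction becomes rU / (rU + L), which is too low whenever r is below one and unmodified protein is present. Dividing bound adaptor by the resulting C then inflates the stoichiometry. Splitting L into serine and phosphoserine gains nothing, because only their sum enters the formula.

To keep r near one, begin at 25 mA for 100–120 minutes on an 8% gel and transfer the complete resolving gel. No general shift ratio is known, so adjust the time using standards of all three forms. Take U from the band that matches the analog standard and disappears when analog is withheld. Confirm its identity by tandem mass spectrometry, then fit using C.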